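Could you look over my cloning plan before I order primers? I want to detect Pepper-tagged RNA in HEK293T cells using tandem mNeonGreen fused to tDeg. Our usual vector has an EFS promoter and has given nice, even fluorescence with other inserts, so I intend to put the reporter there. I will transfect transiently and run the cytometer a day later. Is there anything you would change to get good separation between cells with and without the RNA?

I would use UbC, with miniCMV as a comparison. Your reporter stays dark only while degradation keeps up with synthesis, and EFS can apparently exceed that limit, leaving two green populations about twofold apart. UbC can give around tenfold, while the weaker miniCMV sacrifices some signal. Transfect each version with and without Pepper, keeping aptamer expression comparable, and divide the mean fluorescence with it by the mean without. Choose the largest ratio that has a nearly dark control and enough signal. These expectations have limited support, so confirm them before committing.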